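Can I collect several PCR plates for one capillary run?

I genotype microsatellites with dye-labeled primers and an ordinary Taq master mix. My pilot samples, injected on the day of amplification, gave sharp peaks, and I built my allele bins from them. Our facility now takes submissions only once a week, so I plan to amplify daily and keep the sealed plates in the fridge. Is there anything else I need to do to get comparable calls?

Yes, stop the enzyme as soon as each plate finishes. Put the product at −20°C, mix it with three volumes of formamide, or bring it to about 3 mM EDTA. The EDTA has to tie up the magnesium, so don't rely on 1 mM. Expect these measures to cover about a week, and verify anything much longer.

The fridge only slows Taq. Having made the normal A-tailed allele, N, it can attach another untemplated base to make N+1. At a vulnerable marker, that peak can reach a fifth to a third of the height of N in five days or so. On the bench, it can take over in one to a few days, leaving a tidy peak that misses your bin. Heating in formamide on submission day won't take the base off.

Those figures rest on limited evidence, and the mechanism is inferred rather than confirmed by sequencing. Some combinations of primers and mix are unaffected, so check yours:

1. Arrange one same-day injection of a few samples as your reference.
2. Divide the leftovers into stabilized and untreated portions, and store them for your longest expected wait.
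3. Run both, and calculate the converted fraction from peak heights at each marker: H(N+1)/[H(N) + H(N+1)]. A rise confined to the untreated portions points to continuing polymerase activity.
4. Compare sizes with the reference too, since a fully converted allele has no doublet to warn you.

If you find the effect, use just enough Taq and final extension to clear the untailed N−1 peak, because more of either encourages N+1. Also look at the 5′ end of each unlabeled primer. The tendency runs G ≥ A > C > T, though that alone won't identify problem markers, and removing a tail designed to boost adenylation may help. For plates that have already shifted, use a fresh trace or repeat the PCR.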